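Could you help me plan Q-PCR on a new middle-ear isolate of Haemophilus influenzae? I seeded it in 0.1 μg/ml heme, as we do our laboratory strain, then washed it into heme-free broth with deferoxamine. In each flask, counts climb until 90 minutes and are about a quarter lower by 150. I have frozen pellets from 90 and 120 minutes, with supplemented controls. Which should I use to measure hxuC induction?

The usual choice would be the 90-minute pellets, but peak counts do not guarantee usable RNA. Heme reserves probably run short before plating shows it, so yields can already be too erratic for Q-PCR. Your later decline puts both sets in doubt.

Correct the seed culture first.

1. Grow seeds for two hours at 37°C in brain heart infusion with 10 μg/ml NAD and several heme levels, including 0.1 and 2 μg/ml. Sensitive strains tend to need about 2.
2. Wash once in PBS with 0.1% gelatin. Inoculate about 2 × 10⁷ CFU/ml into heme-free broth with NAD and 150 μM deferoxamine.
3. Plate every 30 minutes through 180 minutes.
4. Compare total RNA and target yields across independent cultures at both sampling times. The onset of the problem is poorly documented, so check it directly.
5. Confirm that hxuC, hitA and tbp1 rise, then fall when iron and heme return, while ompP2 holds steady.

Measure induction using the lowest seed level that gives sustained viability, reproducible RNA and clear regulation.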